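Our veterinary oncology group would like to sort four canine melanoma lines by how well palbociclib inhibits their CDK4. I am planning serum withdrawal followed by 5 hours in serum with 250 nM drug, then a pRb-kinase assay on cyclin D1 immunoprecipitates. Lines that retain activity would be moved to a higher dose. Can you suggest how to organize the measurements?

Blot each line's lysate for phospho-pRb, and base dose changes on that. Use an antibody that recognizes the canine counterpart of human T826. A fall near 250 nM is only loosely supported, so confirm in each line that serum raises the signal and palbociclib lowers it relative to vehicle.

Your proposed rule could escalate the dose in cells that are already inhibited. In restimulated human HCT116 K7AS cells, kinase activity and CDK4 T172 phosphorylation survive palbociclib in cyclin D1 pull-downs while decreasing in p21 pull-downs. The blots reproduce, though they were not measured numerically. Whether dog cells share this behavior remains to be seen.

To find out, divide each lysate between the two antibodies, assay activating phosphorylation and kinase activity in both, and give each pull-down its own column in your results.

Where phospho-pRb and both activities fall, the pull-downs agree for that line. Where phospho-pRb falls but cyclin D1-associated activity survives, score the line as inhibited and stay at 250 nM. Revisit dose and timing only for lines whose phospho-pRb remains high.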